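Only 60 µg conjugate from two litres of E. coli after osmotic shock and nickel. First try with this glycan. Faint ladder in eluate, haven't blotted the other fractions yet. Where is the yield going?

With a new glycan and a faint ladder, my best bet is that little conjugate is being made, but blot the fractions before growing more. Run whole cells, medium, sucrose wash, shock fluid, post-shock pellet, flow-through, washes and eluate, loading equal culture equivalents. Probe for His and, if possible, the glycan.

1. Strong unmodified carrier with a weak ladder in whole cells means poor glycosylation. Check glycan production with an LPS blot in a waaL-positive host, and confirm that your production host lacks waaL. If supply is good, check that your transferase accepts the reducing-end sugar, since PglB strongly prefers an acetamido sugar there. Then try overnight induction at 25 to 30 °C with less carrier inducer.
2. Little carrier of any kind, or mostly unprocessed precursor, means poor expression or export. Use fresh transformants and try 0.05 to 0.1 mM IPTG, if that is your inducer, at 20 to 25 °C.
3. A ladder left in the pellet suggests incomplete release. Use fresh cells and add about 0.5 mg/mL lysozyme to the sucrose and EDTA step, or lyse completely. Keep the sucrose supernatant, which can hold much of the product.
4. A ladder in the flow-through or washes means poor capture, often because EDTA from the shock has stripped the nickel. Dialyse into 20 mM Tris, 300 mM NaCl and 10 mM imidazole at pH 8, batch bind for one to two hours, and wash with only 20 mM imidazole. You can rescue your saved flow-through this way with fresh resin.

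Ladders also look deceptively weak because the signal is spread over many bands and long chains transfer poorly, so measure total eluate protein by BCA after desalting.

Optimise in 50 mL cultures beside a glycan that you know works. If transfer stays poor despite good glycan supply, try PglL or PglS with a matching acceptor sequence. In a K-12 host lacking only waaL, another option is deleting the leftover O-antigen genes wbbH through wbbL, which can hinder glycosylation in some systems. Check first that your cluster doesn't borrow any of them.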